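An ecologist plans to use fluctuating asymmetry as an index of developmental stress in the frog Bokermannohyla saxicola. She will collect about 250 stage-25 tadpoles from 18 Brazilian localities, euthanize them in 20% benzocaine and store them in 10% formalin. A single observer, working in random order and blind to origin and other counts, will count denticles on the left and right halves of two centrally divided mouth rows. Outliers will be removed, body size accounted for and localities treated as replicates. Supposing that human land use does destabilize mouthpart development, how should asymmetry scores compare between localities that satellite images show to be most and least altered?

Fluctuating asymmetry is the small, randomly directed difference between sides that arises when development is imperfectly buffered. If land use destabilizes mouthpart development, left-minus-right denticle counts should spread more widely around zero at altered localities, raising the mean absolute difference.

Denticles are tiny, so miscounts could contribute to those differences. However, they are discrete structures that can be counted under magnification, and the central gap defines each half-row. More importantly, one observer works blind and in random order, so errors should be similar across localities. Such error adds variance to every locality without changing their expected order.

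As a rough illustration, suppose counting error were as large as the true asymmetry at the least altered sites. A real 50% increase would then appear as an increase of a little under 30%. That would make it harder to detect, but it would still point the same way. Erasing the contrast would require errors that dwarf the true differences, or that are concentrated at unaltered sites, and nothing here suggests either. Averaging about 14 tadpoles per locality also steadies the scores, although statistical significance across 18 localities will depend on how strong the effect is.

The most altered localities should therefore have higher average size-corrected asymmetry scores than the least altered ones, with neither side consistently favoured. Across localities, asymmetry should rise with the proportion of altered land, with some scatter and overlap among individual sites.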